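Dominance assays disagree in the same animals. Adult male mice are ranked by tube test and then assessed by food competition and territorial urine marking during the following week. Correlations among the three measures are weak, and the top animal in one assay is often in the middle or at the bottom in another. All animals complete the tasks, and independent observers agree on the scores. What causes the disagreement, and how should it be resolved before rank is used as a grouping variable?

Most likely the assays measure different things. Each mixes dominance with other traits, and observer agreement shows only that scoring is reliable. There are three main explanations.

- Performance depends on the task. Tube wins reflect persistence and learned winning, food competition reflects hunger, and marking reflects territoriality and anxiety. Habituate animals to each task and standardize food restriction and testing time.
- Individual assays may be noisy, particularly for middle ranks. Repeat each at least three times and use continuous scores.
- Ranks may change between weeks, sometimes because of testing. Interleave the assays in counterbalanced order, keep cage membership fixed and avoid cage change days.

The quickest check is to repeat the tube test now, then repeat the other two with the same pairs. If each assay agrees with itself but not the others, the differences are specific to the task. If it doesn't, noise or instability needs addressing first.

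Before grouping, choose the primary assay that fits your hypothesis and set a stability criterion, such as the same tube rank on four consecutive days. Compare it with home cage chasing and submission. Combine assays only if they converge. Otherwise, call the variable tube test rank, for example, and analyze the other measures separately, accounting for cage.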